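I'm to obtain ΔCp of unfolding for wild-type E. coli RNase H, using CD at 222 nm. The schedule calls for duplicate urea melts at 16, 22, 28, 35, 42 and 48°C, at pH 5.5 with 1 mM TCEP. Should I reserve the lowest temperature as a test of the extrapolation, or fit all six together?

I'll be imposing one two-state curve across a range, and any stretch that disobeys it will distort the parameters I leave free. This protein does have such a stretch. Below 15°C its apparent ΔG plateaus, through an unexplained effect of one cysteine that TCEP doesn't prevent and the cysteine-free variant doesn't show. Those points flatten the curve and lower ΔCp.

To do that, though, they have to be in the data, and my series starts at 16°C. Withholding that pair would only cost me my best information on the cool side of the stability maximum. I'll fit all six temperatures to the Gibbs-Helmholtz equation, look over the residuals as always, and bootstrap the replicates for an uncertainty.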